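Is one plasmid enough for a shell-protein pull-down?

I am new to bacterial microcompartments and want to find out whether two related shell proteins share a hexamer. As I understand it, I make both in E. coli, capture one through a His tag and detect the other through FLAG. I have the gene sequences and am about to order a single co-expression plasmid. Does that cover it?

Best answer: Order four, covering every combination of N- and C-terminal tags, because one arrangement can obscure real mixing. Co-express them in parallel, alongside a control containing His-tagged and FLAG-tagged copies of the bait. Commit to whichever gives abundant, intact bait and the strongest partner band.

In Synechocystis, for example, C-terminally tagged CcmK4 appears to be proteolysed and same-end tags weaken the signal, so N-terminal His-CcmK4 with C-terminal CcmK3-FLAG is the best choice. That evidence is qualitative and opposite ends will not always win, so screen your own pair.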